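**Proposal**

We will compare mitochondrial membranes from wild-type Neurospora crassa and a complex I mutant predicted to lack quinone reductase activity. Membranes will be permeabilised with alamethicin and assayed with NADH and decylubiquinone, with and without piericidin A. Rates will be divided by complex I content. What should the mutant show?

**Review**

Substrate access is the customary objection, but alamethicin answers it. My concern is that all depletion is ascribed to one enzyme, when any competing loss will inflate its apparent share. Hydrophobic drugs, for instance, vanish from microsome incubations without metabolism, to an extent that varies between preparations for unknown reasons.

Neurospora has alternative NADH dehydrogenases, so I suspect that even an inactive mutant will look active and piericidin-resistant. Purifying may not help: in Yarrowia, the corresponding enzyme, NDH2, variably survives nickel and size-exclusion columns.

The authors should use 200 µM deamino-NADH, a very poor NDH2 substrate, and check it against NADH with and without 1 µM piericidin. Interference should appear as insensitive activity confined to NADH. With deamino-NADH, a dead mutant should match inhibited wild type, and a rate that low must not be divided by content.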